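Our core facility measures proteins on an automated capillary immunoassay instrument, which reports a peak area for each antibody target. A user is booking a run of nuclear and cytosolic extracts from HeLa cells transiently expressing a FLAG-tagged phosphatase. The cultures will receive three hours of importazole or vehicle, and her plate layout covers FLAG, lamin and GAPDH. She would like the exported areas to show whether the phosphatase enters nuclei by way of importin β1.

Add cultures expressing a non-nuclear FLAG protein under the same promoter, and treat them identically. They reveal how much signal disappears for reasons other than the protein's own import.

A peak area, like a blot band, reflects overall abundance multiplied by the share in that compartment and by sample loading. Dividing nuclear areas by lamin and cytosolic areas by GAPDH removes loading, provided the fractions are pure. Each drug-to-vehicle ratio therefore equals the fold change in abundance times the fold change in share.

Importazole can shrink the first factor within hours for transiently expressed proteins, so both peaks may drop despite a real block. Since that factor is common to both compartments, it cancels in R = nuclear ratio / cytosolic ratio. Hypothetical ratios of 0.45 and 0.90 give 0.5, whereas equal ratios give one.

Accept import dependence when R stays under one in three or more independent experiments and the control's nuclear peak shows no matching fall. Distrust phosphatase peaks close to that background.

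Reserve capillaries for each construct's whole lysate too. Not every lab sees abundance fall, and the control may respond differently from the phosphatase.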